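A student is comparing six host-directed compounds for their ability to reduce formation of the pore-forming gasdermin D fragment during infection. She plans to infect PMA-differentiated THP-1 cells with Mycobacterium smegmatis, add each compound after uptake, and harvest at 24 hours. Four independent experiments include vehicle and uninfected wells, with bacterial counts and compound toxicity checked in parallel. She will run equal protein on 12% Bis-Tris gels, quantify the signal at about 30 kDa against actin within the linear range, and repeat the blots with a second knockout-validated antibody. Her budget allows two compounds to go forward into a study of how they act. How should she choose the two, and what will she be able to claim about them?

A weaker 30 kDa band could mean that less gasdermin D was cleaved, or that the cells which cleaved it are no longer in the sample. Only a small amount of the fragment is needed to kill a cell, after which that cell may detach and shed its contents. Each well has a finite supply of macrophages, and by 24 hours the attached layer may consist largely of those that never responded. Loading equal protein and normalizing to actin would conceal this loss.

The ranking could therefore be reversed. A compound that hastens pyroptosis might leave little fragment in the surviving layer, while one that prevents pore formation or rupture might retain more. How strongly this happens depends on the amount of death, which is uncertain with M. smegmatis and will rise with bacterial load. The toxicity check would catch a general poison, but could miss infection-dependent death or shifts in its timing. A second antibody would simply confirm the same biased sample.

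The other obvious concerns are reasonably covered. Band identity is an exception, because no lane shows where the authentic pore-forming fragment runs. How would she recognize it if infection also produced a slightly different cut? Antibody agreement would show only that both products came from gasdermin D. Nobody could predict the answer for this system without trying it, but THP-1 cells infected with mycobacteria, including M. smegmatis, can yield two bands around 30–32 kDa. Only one appears to be the canonical fragment. Little is known about the second, so it should be left unassigned.

She should run an LPS plus nigericin THP-1 lysate on each gel, separate that region well, and measure only the band matching this control. To avoid sampling just the survivors, she should load equal fractions of whole-well harvests. She can then choose the two compounds that lower the matched band most reproducibly without toxicity or fewer bacteria. Her claim is that less of this cleavage product accumulates in this model, with targets and pore activity still to be tested.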